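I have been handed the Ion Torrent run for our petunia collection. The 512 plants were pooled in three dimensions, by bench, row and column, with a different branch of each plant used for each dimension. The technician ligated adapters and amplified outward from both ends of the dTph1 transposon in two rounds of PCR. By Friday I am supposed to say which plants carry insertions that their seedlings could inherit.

My evidence should be recurrence across branches. PCR can favor one junction enormously over another, even within one insertion, so requiring both ends or a typical count would lose real sites. The same junction should behave consistently across pools, though.

I will sum whichever ends appear, normalize for pool depth, and set a low floor from unrelated pools. A site above it in exactly one bench, one row and one column gets called, however weak or one-ended. I don't know this protocol's end bias, so I will measure it among those calls and check inheritance in seedlings.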